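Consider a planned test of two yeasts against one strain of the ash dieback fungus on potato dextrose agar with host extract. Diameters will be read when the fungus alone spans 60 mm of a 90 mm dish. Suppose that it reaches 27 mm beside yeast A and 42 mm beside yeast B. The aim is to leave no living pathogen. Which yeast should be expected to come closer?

Crowding at the rim often distorts such comparisons, but these controls still have room to grow. The weakness lies in asking a measure of distance travelled to reveal present condition. An organism stopped early may be unharmed, and one that advanced freely may since have died.

Inhibition, calculated as 100 × (C − T)/C from the control and treated diameters, is 55% for A and 30% for B. It is tempting to choose A. Yet a very strong inhibitor can leave this fungus fully viable, and a yeast giving about 30% can prevent all regrowth, possibly through lysis of established mycelium. An inactive neighbour can also give 15–30%. B could therefore be lethal or harmless, and the figures support no prediction of which yeast kills.

Survival needs its own measurement. Set up at least three plates per pairing, include a non-antagonistic isolate to establish the local baseline, and use a second pathogen strain, which may survive a yeast that kills the first. After reading diameters, replate equal plugs of pathogen from a consistent position on all plates, avoiding the yeast. About two weeks later, divide treated regrowth by control regrowth, excluding the plug, and multiply by 100. If A scores near 100 and B scores zero, with no yeast emerging from the plugs, B is the better match for the aim against that strain, despite its weaker inhibition.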